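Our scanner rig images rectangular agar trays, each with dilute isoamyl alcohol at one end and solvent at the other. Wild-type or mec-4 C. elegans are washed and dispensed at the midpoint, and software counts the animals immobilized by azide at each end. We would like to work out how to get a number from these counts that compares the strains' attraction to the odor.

The mec-4 animals arrive straight from a wash, which makes them clump for about 15 minutes. An endpoint scan will not reveal that delay.

Suppose N worms are loaded, a fraction f reach either trap, and a fraction p of those end at the odor. The expected counts are O = Nfp and C = Nf(1 − p). Dividing their difference by N gives f(2p − 1), which penalizes a slow strain. Using only trapped animals gives

(O − C) / (O + C) = 2p − 1.

This removes f. However, p depends on the gradient a worm encounters, and a volatile spot evaporates and spreads. If odor is applied at time T and a strain disperses at time d, the gradient's age when navigation begins is the larger of d − T and zero. With T = 0, that age is nearly zero for wild type and about 15 minutes for mec-4. Neither masking the midpoint nor scanning later removes the difference. Both ages become zero when T is at least the slower strain's d, which gives the procedure.

1. Load worms onto trays free of food, odorant and azide, and remove surplus liquid.
2. Allow 15 minutes and verify separation with a preview scan. If either strain needs longer, delay both.
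3. Apply 1 µL of odorant and 1 µL of solvent at opposite ends.
4. Follow 5 minutes later with 1 µL of 1 M sodium azide per end. Traps present during dispersal could collect worms that never smelled anything.
5. Keep trays at 18–22°C for an identical time exceeding 2 hours.
6. Count paralyzed worms in equal windows and apply the formula. Report f as well, and confirm that solvent-only trays give roughly zero.

The expected bias against mec-4 is inferred and has not been measured, and the azide interval is only a working choice. Running both schedules on your rig would show how much the wait matters.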